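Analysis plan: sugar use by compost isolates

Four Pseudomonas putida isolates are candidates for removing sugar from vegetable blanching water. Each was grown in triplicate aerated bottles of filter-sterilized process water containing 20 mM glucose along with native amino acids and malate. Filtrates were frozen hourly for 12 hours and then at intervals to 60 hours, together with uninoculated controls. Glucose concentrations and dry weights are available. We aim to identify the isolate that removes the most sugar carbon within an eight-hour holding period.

Gluconate will be measured in every filtrate assayed for glucose, and isolates will be ranked on the decline of the two together. Aerated pseudomonads can oxidize glucose to extracellular gluconate, which keeps all six carbons but is invisible to a glucose assay. The isolate that clears glucose first could therefore leave the most carbon in the water. No isolate will be exempted for lacking an annotated glucose dehydrogenase, since conversion can be extensive without one.

1. We will run an enzymatic gluconate assay on the controls and the full time series, and check separately for 2-ketogluconate. Gluconate can peak at different times in different isolates and be consumed later, so a clean final sample proves little. If glucose runs out between widely spaced samples, we will repeat that run with closer sampling.

2. For each bottle, the remaining pool will be S = glucose + gluconate + 2-ketogluconate, in mM. Net sugar carbon consumed will be 6 × [S(0) − S(t)] mmol/L, with S(0) taken from uninoculated water. As an illustration, 2 mM glucose and 13 mM gluconate would mean 30 mmol/L of carbon consumed, although glucose alone would suggest 108.

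3. Each compound and S will be plotted against growth. We will recognize the onset of consumption when the fall in S exceeds replicate variation, judge exhaustion from S, and compare isolates at eight hours.

4. Biomass will be checked against total carbon removed, including amino acids and malate, which can support growth while S stays level. Consumed carbon also covers respiration and other secreted products, so it will not all appear as cells.

We will apply no fixed correction, because the extent of conversion in this water is unknown. Where only glucose can be measured, we will report glucose disappearance, treat six times that loss as an upper bound on sugar carbon consumed, and leave the isolate unranked.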